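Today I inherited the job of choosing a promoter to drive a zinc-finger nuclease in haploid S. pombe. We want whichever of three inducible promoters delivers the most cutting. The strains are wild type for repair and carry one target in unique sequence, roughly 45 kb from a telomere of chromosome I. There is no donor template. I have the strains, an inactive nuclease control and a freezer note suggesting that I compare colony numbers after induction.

Most people would plate the strains and pick the promoter that kills best. That only works if a cut is lethal, and this close to a telomere I doubt it. If the distal fragment is dispensable, degradation can run inward for something like 20 kb to a repeat. Recombination with a copy facing the same way relative to its telomere supplies a new end. The target is gone, so even my best promoter could leave nearly everything alive.

First I will check for essential genes distal to the target. If there are none, I will search inward to the first essential gene for repeats shared with chromosome ends. Unique sequence beside the cut settles nothing.

Rescue on chromosome I is plausible but not established, so I need a pilot. I will sample active and inactive nuclease cultures over the first hours, run quantitative PCR across the target against an uncut locus, and plate alongside. Efficient cutting with normal plating rules out survival as my readout.

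My preferred fix is to move the target to lys1, checking for essential genes on both sides and no nearby flanking direct repeats. Once I confirm killing, I will divide induced by uninduced colony-forming units and normalize to a no-site control. The lowest survival wins.

If I have to keep this position, I will insert a marker distal to the target, induce without selecting for it, recover colonies on noninducing medium and replica-plate. My score will be the fraction losing the marker minus the uninduced fraction. I will confirm loss by PCR, since subtelomeric markers can be silenced, and validate the ranking against directly measured cutting.

If the promoters all saturate the assay, I will shorten induction. Before blaming survivors on poor expression or target mutation, I will map several by PCR tens of kilobases inward and sequence their junctions.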